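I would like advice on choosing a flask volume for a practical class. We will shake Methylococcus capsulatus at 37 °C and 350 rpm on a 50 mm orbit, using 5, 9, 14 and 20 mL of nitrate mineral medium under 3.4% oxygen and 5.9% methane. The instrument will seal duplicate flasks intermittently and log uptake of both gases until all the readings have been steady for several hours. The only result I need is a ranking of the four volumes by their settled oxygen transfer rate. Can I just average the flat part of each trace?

Yes, average the settled part of each trace and rank the volumes by those means.

Under your conditions, the oxygen transfer rate (OTR) rounds into its plateau, beginning to slow about six to nine hours beforehand. That causes errors when someone takes the start of the plateau as the end of exponential growth, or fits a growth rate all the way up to it. You are taking neither a time nor a growth rate, so the shape of the approach has no bearing on your result, whatever causes it.

1. Plot OTR against time on ordinary linear axes for every flask. Select the stretch where the readings have stopped climbing and hold steady. Choose it separately for each flask, since they will not all settle together.

2. Average the readings within that stretch to get one value per flask. Successive readings from a single flask are not independent replicates.

3. Average the duplicates for each volume, and show both individual values beside the mean so that the class can compare the gaps between volumes with the scatter.

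4. Sort the means from highest to lowest, keeping them in mmol/L/h. Under transfer limitation, the smallest fill will rank first and the largest last.

5. If the handout will describe these values as limited by oxygen transfer, compare them with the ceiling given by the transfer coefficient times the oxygen saturation concentration for your gas. A shake-flask correlation using osmolality, speed, orbit, flask diameter and fill will supply the estimate, and you should expect plateaus 1–2 mmol/L/h under it. Check also that methane uptake is well below its own transfer capacity.

You have no need for a logarithmic plot or for locating where the slowing begins. Go ahead with the plain plateau averages, and choose the class volume from that ranking.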